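On agar at 37 °C, a tolerant fungus can keep growing on either FK506 or cyclosporin A. Both inhibit calcineurin, so the enzyme looks nearly dispensable, yet deleting it does more harm. Possibly too little of either drug acts inside the cell. Whenever one obstacle could defeat two tests, their agreement is worth little more than either result alone.

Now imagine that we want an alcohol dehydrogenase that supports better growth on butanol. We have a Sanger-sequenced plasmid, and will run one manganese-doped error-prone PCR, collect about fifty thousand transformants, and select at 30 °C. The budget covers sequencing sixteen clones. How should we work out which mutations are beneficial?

Ask whether any single event could affect every clone we examine. They all pass through one reaction and one cloning step, so it could. The winners are our two drugs over again, and the library is the cell through which both must act. The resemblance is in the logic only, and here we need a particular fact: a variant too scarce to see in the template can dominate the library before selection. Bottlenecks are probably responsible, and we don't know how often it happens. Every winner might then carry the same neutral substitution amid different companions, and we would take inheritance for convergence.

So spend part of the budget on clones that never competed. Set some library aside, plate it selecting only for the plasmid, and sequence four random colonies beside twelve retested winners. Four will catch a variant present in half the library 94% of the time. Call mutations found in both groups probable background, and favour the remainder. Finally, introduce each candidate and the shared substitution separately into a clonally purified, verified parent, and measure growth in fresh cells.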